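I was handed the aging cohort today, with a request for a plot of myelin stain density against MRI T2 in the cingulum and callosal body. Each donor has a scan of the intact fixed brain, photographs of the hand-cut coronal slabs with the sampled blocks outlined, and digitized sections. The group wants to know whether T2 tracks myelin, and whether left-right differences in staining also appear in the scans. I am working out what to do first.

My plot depends on reading T2 from the tissue that was actually stained, and the photographs are that link. I could fit each as a single curved sheet, but the hemispheres probably shifted lengthwise against each other on the board while the fissure gaped or closed. A sheet would smooth over that step, sampling the wrong voxels beside the midline and possibly creating false asymmetry.

So I need two 3D hemisphere masks and two fits per photograph. I'll reduce the photographs to grayscale at MRI resolution. My objective will be the sum of Euclidean distances between the two images' MIND descriptors (modality independent neighborhood descriptors, comparing each pixel with its eight neighbors), minimized by a bounded, gradient-free search.

For each mask, I'll start with rigid poses spanning about 20 mm in depth and 30° around each axis, and refine the leading candidates at increasing resolution. Next comes a 3D affine fit, followed by in-plane movement of about 32 evenly distributed control points with Gaussian radial basis interpolation. Finally, I'll free all three components at once, so that depth changes can replace spurious stretching. Tissue can lie 6 to 7 mm out of plane, so a 3 mm bound would be too tight.

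The callosal blocks need a seamless map, which I'll build as T = wT_left + (1 − w)T_right. I'll taper w from one to zero across the midline. That taper is untested, so callosal alignment and freedom from folds will decide its width.

I'll view gray-white overlays at every stage, including both sides and the blended middle, and revisit depth wherever the anatomical patterns disagree. Jacobian changes far beyond 10% would worry me. Blending has only visual support, so I'll also measure error at landmarks left out of the fitting.

The sections came from beneath the photographed faces, so I'll refine them directly against MRI within about 2 mm of depth. I'll keep that linear, since featureless white matter invites exaggerated warps. Only then will I extract T2.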